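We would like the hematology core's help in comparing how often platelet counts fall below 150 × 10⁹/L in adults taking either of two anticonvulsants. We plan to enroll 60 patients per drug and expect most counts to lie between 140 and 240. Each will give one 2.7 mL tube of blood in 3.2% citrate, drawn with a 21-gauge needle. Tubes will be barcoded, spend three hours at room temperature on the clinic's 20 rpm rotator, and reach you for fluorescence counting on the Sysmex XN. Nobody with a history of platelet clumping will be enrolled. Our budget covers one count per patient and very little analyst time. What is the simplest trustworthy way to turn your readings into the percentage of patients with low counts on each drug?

Can I simply correct for dilution and count the results below 150? A full tube holds nine parts blood to one part citrate, so I would multiply by 10/9. That restores the volume, but assumes the platelets are still single and countable three hours later.

Could the needle, labeling or analyzer mislead me? A 21-gauge needle is suitable, barcodes guard against mix-ups, and fluorescence counting is precise in this range. It cannot, however, count the individual platelets within an aggregate.

Does excluding patients with a history of clumping settle that? No, because such a history usually reflects an EDTA-dependent antibody. Citrate leaves enough free calcium for normal platelets to aggregate, and citrate counts can drift downward within hours. Rotation prevents settling, but might also encourage small aggregates that escape flagging. Nothing in your plan measures that loss.

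Would a modest loss matter? If it were 10%, a true count of 165 would read 165 × 0.9 = 148.5 after dilution correction. With many patients near the cutoff, both percentages could be substantially inflated.

Wouldn't the error cancel between drugs? I can't rely on that. The group with more patients just above 150 would gain more false lows, and some anticonvulsants, notably valproate, affect platelet function, so the loss itself could differ.

Could I validate a correction? That would take paired counts you cannot afford. Changing the tube costs almost nothing, and your design gives no reason to need citrate.

So what do I recommend? Draw the one tube into K₂EDTA, invert it gently, and apply no dilution factor. For each drug, divide the number below 150 by the number with valid counts, and report Wilson 95% intervals and the difference between drugs with its interval. With 60 per group, only a large difference will be clear. My one precaution is a smear on low counts flagged for clumps, with confirmed clumping reported as unevaluable.

I am confident that EDTA counts will be stable for three hours. I expect citrate would overstate the frequency of low counts, though I cannot say by how much.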